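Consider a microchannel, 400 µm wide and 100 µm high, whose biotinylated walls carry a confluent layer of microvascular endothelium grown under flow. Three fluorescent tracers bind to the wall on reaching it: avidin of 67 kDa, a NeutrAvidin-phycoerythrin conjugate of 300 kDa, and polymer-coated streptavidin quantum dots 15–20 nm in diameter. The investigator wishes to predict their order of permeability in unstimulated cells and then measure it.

Size orders tracers only within a shared route. The two proteins pass through junctions, which hinder the larger more strongly. The dots appear to cross the cell bodies, avoiding that sieve and using far more of the surface. The expected order is therefore dots, avidin, conjugate. Apparent dot permeability can be about four times that of avidin, and placing the dots last can underestimate it more than tenfold. High dot flux is thus no evidence of leaky junctions.

A sound measurement establishes both rate and route.

1. Verify in cell-free channels that fluorescence is linear with concentration and that binding capacity greatly exceeds the amount to be delivered.
2. Introduce about 0.1 µM tracer in 1% albumin, and record the luminal intensity, I₀.
3. Image the wall at two-minute intervals for about twenty minutes, briefly washing out free tracer before each image.
4. Fit the captured intensity, I, against time. Because capture is cumulative, the slope measures flux, and P = (dI/dt)(V/A)/I₀. Both intensities must represent amounts in the same segment. For width a and height b, V/A = ab/[2(a+b)], or 0.004 cm in this example.
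5. Superimpose the deposits on cell borders and nuclei. Lines and corner spots indicate junctions, whereas diffuse signal suggests passage through cells. End with 10 nM platelet-activating factor to bring out the otherwise faint protein leak sites.

Dots held in thin cytoplasm resemble dots beneath it, since both patterns spare nuclei. Their permeability remains apparent until cell removal or a biotin-free control confirms capture. The glycocalyx should also be checked with lectin, because its loss may raise dot permeability severalfold with little effect on avidin.

The evidence for these magnitudes is narrow, and the suggested role of the dots' amphiphilic coating is unproven. Other cells, other coatings, intact vessels and walls with fluid flowing across them require their own measurements.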